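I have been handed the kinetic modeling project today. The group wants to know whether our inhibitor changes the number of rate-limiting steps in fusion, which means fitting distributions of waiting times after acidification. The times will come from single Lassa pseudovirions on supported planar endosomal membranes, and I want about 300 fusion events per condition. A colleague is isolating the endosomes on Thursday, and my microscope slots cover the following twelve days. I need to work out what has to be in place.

My fits need fusion events, so the endosomes have to keep making functional membranes. That makes talking to my colleague before Thursday the urgent job: the tube goes at 4 °C, labeled "Do not freeze." After routine storage at −80 °C, I could get malformed membranes covered in normally docked particles, with no waiting times to fit and no way to rescue the batch.

Twelve days fits the two-week refrigerated window. I should allow for losing about a quarter of the fusion, although the evidence is slim and my own controls must decide. I will check smoothness and vehicle efficiency, fused over docked, on Thursday and on each session's new membranes.

The docked count I need is 300 divided by the efficiency. If that were to slide from 0.40 to 0.30, I would go from 750 particles to 1,000, and need more with inhibitor. A much steeper slide means a new isolation. I will also pair inhibitor with vehicle every day, so that stock age cannot pass for a drug effect.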